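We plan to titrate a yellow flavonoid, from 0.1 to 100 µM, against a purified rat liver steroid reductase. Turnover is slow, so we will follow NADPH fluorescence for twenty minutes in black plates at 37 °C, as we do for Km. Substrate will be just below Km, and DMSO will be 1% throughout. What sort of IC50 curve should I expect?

You are varying a compound that absorbs light while using light to judge its effect. When a treatment alters the reporter's brightness, that change gets credited to whatever is being measured. Materials chemists meet this with fluorescein-labelled silica: a polymer coating can dim the particles so much that there seem to be far fewer of them.

Your flavonoid may likewise dim NADPH, flattening slopes and exaggerating inhibition. There may be worse trouble, too. When AKR1C3 slowly reduces a steroid in the presence of indomethacin, enzyme-free blanks can lose fluorescence faster than complete reactions, and calculated activities range from negative to well over 100%. For your compound this is only a suspicion, but be prepared for an unfittable curve, especially at the top doses.

A sound Km doesn't establish that the assay can measure inhibition, so run a pilot with enzyme-free blanks at every dose, and measure product from the same wells you read. If inhibited slopes don't clearly exceed their blanks, separate NADPH calibrations won't help, because rescaling leaves a negative rate negative. Instead, stop the reactions with cold acetonitrile during the linear phase, add an internal standard, and obtain the IC50 from product quantified by chromatography and mass spectrometry.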